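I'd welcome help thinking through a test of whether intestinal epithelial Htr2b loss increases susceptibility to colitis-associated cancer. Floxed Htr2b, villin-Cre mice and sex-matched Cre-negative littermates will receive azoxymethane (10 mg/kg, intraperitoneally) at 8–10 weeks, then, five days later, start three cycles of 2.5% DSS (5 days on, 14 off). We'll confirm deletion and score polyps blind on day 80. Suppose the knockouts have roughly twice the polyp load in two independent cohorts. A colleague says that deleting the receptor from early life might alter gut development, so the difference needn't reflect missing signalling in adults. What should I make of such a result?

Your colleague is right about the timing. Villin-Cre becomes active in the embryonic intestinal epithelium, so these mice grow up without the receptor there. But consider what that could change. You are asking whether epithelial Htr2b loss increases susceptibility, and if it did so by altering crypt or barrier maturation, the answer would still be yes. Development is a possible route for the effect, and matters only if you go on to claim that adult signalling is responsible.

Even for that narrower claim, I wouldn't make development the favoured explanation without evidence. It would need to leave a lasting defect large enough to double polyp load, despite an epithelium that renews every few days. Stem cells or the microbiota could carry such a memory, but nothing you describe points to one. The receptor's recognised role in enteric neuron development is also less relevant, because your deletion spares neurons. Normal crypt structure, proliferation and permeability in untreated adults would make a substantial defect less likely still.

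The other difference between your groups is Cre itself. Constitutive villin-Cre is generally well tolerated, and a twofold effect from the transgene alone would be surprising. Your littermate controls and independent cohorts also make background or a chance cage effect unlikely explanations.

I would take the result as good evidence that intestinal epithelial Htr2b loss increases susceptibility to AOM/DSS tumorigenesis, roughly doubling polyp load, with histology confirming that the polyps are neoplastic. Report it in those terms, leaving open when the receptor acts and whether it works through worse colitis or more directly on tumour formation. If you later want to establish an adult requirement, use tamoxifen-inducible villin-CreERT2 deletion before azoxymethane, with tamoxifen-treated controls. Your present conclusion does not depend on that experiment.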